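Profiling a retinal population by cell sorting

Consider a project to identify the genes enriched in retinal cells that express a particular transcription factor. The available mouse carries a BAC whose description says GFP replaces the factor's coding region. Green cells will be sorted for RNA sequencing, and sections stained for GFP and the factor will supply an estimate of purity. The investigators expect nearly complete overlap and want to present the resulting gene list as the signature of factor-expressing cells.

The gene list describes whichever cells are green, so its interpretation rests on the purity estimate. That estimate can be circular. A reporter described as a replacement may retain an in-frame native fragment, as short as two dozen amino acids, and an antibody to the native protein may detect the resulting fusion. Wrongly labeled cells then appear correct, and their transcripts enter the signature. The staining artifact occurs in the GENSAT Lhx4::EGFP line with one polyclonal antibody, and other pairings should be checked before sorting.

Begin by amplifying and sequencing the junction, with one primer in the 5′ untranslated region and one in GFP. Compare any retained residues with the antibody's immunogen. Next, stain transgenic and nontransgenic retina together, omitting anti-GFP. A normally nuclear factor that appears to follow GFP through the cytoplasm is a warning, but a fusion in the native compartment offers no such clue. To confirm recognition, express the fusion and plain GFP separately in other cells and stain both.

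If the reporter lacks the antibody's epitopes and staining matches the nontransgenic pattern, ordinary co-staining is appropriate. Until that is established, use the following procedure.

1. Select an independent cell-type marker, M, and account for additional cell types it labels.
2. Stain for M and the factor in nontransgenic mice, and for M and GFP in age-matched transgenics.
3. For X equal to the factor or GFP, calculate composition as N(X+ and M+)/N(X+) and coverage as N(X+ and M+)/N(M+).
4. Compare both at the sorting age and at least one other, ideally across a change in native expression.

Agreement supports a correspondence between populations, but does not measure the fraction of sorted cells containing the factor. For that, first try an antibody or in situ probe against a region absent from the transgene product. On marker evidence alone, describe the list as the signature of the GFP population and report the comparison beside it.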